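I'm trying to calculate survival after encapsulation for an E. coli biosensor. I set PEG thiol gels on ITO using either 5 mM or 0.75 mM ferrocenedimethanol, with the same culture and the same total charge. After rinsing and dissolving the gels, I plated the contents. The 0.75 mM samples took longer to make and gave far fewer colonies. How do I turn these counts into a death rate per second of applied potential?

Your colony counts arise from three things: how many cells were trapped, what fraction survived, and how efficiently you recovered them. Equal charge does not fix the first. Under about 2 mM mediator, little gel forms around E. coli, probably because they reduce the oxidant before it crosslinks PEG. The recycled mediator still carries current, so your missing cells may have rinsed away alive.

Repeat at 5 mM and +0.8 V throughout, varying only duration and keeping the settling interval constant. Tag about 0.1% of the PEG with a contrasting fluorophore, and use confocal stacks of rinsed companion gels to confirm gel formation and estimate total trapped cells. Divide colony-forming units by that total at each duration. Consider fitting a death rate only if this fraction falls while recovery stays consistent.

That 2 mM boundary rests on a single formulation and runs of two minutes or less. Before using a lower concentration again, verify that thickness and cell count actually increase with charge there.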